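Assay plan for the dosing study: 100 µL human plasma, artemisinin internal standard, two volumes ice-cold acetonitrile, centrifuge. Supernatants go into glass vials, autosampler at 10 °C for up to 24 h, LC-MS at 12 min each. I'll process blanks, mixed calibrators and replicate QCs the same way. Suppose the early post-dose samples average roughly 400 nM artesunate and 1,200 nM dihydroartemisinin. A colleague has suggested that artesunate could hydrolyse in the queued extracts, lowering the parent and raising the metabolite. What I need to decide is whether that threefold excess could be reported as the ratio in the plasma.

Yes, report a roughly threefold molar excess of dihydroartemisinin in the plasma, provided the run meets its usual QC criteria.

Artesunate is a hemisuccinate ester and does hydrolyse to dihydroartemisinin, so the suggested error would inflate the ratio. The question is how much conversion it would take. The two compounds total 1,600 nM. If the true ratio were 1:1, artesunate would have had to fall from 800 to 400 nM in the vial. Even a true ratio of 2:1 would require a quarter of it to disappear.

The queue conditions are too mild for that. Two volumes of acetonitrile precipitate the plasma esterases, leaving chemical hydrolysis, which is slow at 10 °C in a mostly organic extract with no added acid or base. As a rough estimate, I would expect a loss of a few percent over 24 h, and most vials will wait less than that. An uncorrected 5% loss would mean true concentrations of about 421 and 1,179 nM, a ratio of 2.8, which supports the same conclusion.

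The mixed calibrators also sit in the same solvent at the same temperature, so conversion is partly compensated. Any loss large enough to matter would be evident in the replicate QCs, as artesunate falling and dihydroartemisinin rising between early and late injections.

Run the assay as planned, with the QCs spread through the batch, and report approximately 3:1 for these early post-dose samples.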